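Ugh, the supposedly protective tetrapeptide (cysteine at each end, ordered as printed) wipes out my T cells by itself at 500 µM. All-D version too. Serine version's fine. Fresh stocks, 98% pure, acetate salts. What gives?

It's most likely uncapped ends. Printed sequences often omit caps, suppliers default to free ends, and uncapped terminal cysteines can turn a protective peptide toxic. That fits chirality not mattering and serine being harmless.

Compare your certificate with the authors' methods, or ask whether theirs was capped or cyclised. If yours reads H- and -OH, reorder it and the controls N-acetylated and C-amidated (Ac- and -NH2). Titrate it alone from 5 to 500 µM before testing protection.

The mechanism is uncertain, but 1 mM thiol can oxidise in medium and generate enough peroxide to kill T cells. If capped peptide also kills, repeat with and without catalase at about 1,000 U/ml, alongside 1 mM cysteine. Rescue points to peroxide, in which case 1 mM pyruvate and denser cultures should help, though scavengers can mask protection. If catalase fails, suspect metal binding or cell-surface disulfide exchange, and confirm that alkylated peptide is harmless. Either way, try a one-hour pretreatment and washout.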